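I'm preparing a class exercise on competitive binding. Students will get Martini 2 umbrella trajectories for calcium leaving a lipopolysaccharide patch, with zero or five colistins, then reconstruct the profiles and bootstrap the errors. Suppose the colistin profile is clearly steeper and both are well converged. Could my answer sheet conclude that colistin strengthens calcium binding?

That answer would credit one interaction with the work done on a whole system. A profile also records whatever happens to the surroundings, and if they turn rigid in only one condition, it can steepen without any gain in affinity.

Your surroundings are headgroup sugars, ions and water, which can freeze in Martini 2 as calcium leaves. Colistin makes them freeze with less calcium gone. Students might thus learn the effect backwards, although freezing isn't a proven artifact, since polymyxins also order real lipopolysaccharide.

Have them examine each window first, making equal-duration, time-averaged density maps of calcium, core sugars and headgroup water, and measuring phosphate fluctuations against an unbiased, peptide-free run. Distinct spots with diminished motion identify frozen windows. Accept conclusions about displacement only where both systems are mobile. If steepening follows freezing, the answer sheet should say that these data cannot distinguish the two.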